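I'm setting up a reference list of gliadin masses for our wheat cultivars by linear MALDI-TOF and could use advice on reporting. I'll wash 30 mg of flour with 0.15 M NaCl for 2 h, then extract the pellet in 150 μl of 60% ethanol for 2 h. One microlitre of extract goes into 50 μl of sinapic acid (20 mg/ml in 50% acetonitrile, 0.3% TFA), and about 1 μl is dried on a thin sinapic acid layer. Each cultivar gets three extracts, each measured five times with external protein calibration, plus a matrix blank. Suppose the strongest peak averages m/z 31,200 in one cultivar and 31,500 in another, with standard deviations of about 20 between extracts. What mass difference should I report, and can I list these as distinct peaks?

The salt wash removes most albumins and globulins, and the ethanol then takes up gliadins with some glutenin, leaving the large polymers in the pellet. Incomplete recovery at either step changes peak heights without changing molecular masses, and neither step should chemically add 300 Da.

The dilution into matrix could matter if it left too much or too little protein in the crystals. As a rough estimate, 30 mg of flour yields 1 mg of gliadin, giving about 4 pmol per spot against 90 nmol of matrix. That ratio of around 20,000 to one is comfortable for proteins. A twofold change might affect weak peaks or swap the ranking of similar ones, but it would not move a strong peak by 1%.

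During ionisation, some protein forms sinapic acid adducts about 206 or 224 Da heavier. These normally appear as smaller satellites of the parent, do not match your gap, and should be similar in both cultivars. If unresolved, they might shift a centroid by tens of daltons. External calibration could likewise contribute roughly 0.1%, or 30 Da, much of it shared by two such close masses measured under the same calibration. Neither effect approaches 300 Da.

You can list these as distinct peaks and, taking them as singly charged, report a difference of about 300 Da. With three extracts per cultivar, the standard error of the difference is about 16 Da, giving a 95% interval of roughly ±45 Da. List them as m/z 31,200 and 31,500, each with its standard deviation of 20, and state the calibration accuracy separately. Describe each as the strongest peak of its cultivar under this protocol, since the masses alone do not establish that they are variants of the same gliadin.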